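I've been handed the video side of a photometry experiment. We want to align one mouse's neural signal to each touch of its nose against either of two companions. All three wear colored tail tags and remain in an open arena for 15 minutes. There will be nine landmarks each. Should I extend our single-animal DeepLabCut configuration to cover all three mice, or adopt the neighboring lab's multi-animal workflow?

I need to know whose part is where at precisely the instant that two bodies join in the picture. Accuracy over the rest of the session hardly counts. Trackers that assemble individuals and then link them across frames are at their worst at such instants, probably because neighboring bodies offer competing ways to connect the same points.

For me, a dropped nose means a touch that is missed or timed late. A swap means that a companion's touch is attributed to the recorded mouse. Either could weaken or blur the averaged signal, and we might decide that these neurons care little about contact. It's tempting to think that I could fix the multi-animal workflow by annotating more, but even several times as many frames brings little gain.

Our group never changes, nobody leaves the picture, and small tail tags are enough of an identity cue. Under those conditions, single-animal mode with individually named parts can give more correct keypoints and fewer identity errors, so I'll extend our configuration.

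That means `multianimal=False` and 27 parts, with `red_nose`, `green_nose` and `blue_nose` as separate entries. I'll annotate all three mice by tag, sample heavily around touches, and add about 200 frames each round until held-out results stop improving. I'll judge by correct points over all hand-labeled points, with a distance tolerance tighter than my touch threshold. Because this mode offers a nose position even when it's wrong, I'll flag abrupt jumps and stretched bodies before extracting touch times.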